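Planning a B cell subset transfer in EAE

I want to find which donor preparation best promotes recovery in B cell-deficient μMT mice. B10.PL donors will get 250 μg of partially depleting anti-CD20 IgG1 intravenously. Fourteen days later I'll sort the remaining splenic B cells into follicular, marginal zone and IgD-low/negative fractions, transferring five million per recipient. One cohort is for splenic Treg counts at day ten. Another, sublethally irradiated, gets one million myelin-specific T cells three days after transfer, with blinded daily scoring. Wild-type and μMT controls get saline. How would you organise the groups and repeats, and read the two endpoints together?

All three fractions come from cells that survived anti-CD20, which could have altered them as well as enriched them. That would matter if you were claiming that the same subsets are naturally regulatory in untreated mice. Your aim, though, is to find the best preparation, and the antibody is part of how each one is made. Even if it affects the fractions unequally, that belongs to the performance you are comparing, so the design answers your question.

Use five groups in each cohort: μMT mice given follicular, marginal zone or IgD-low/negative cells, μMT mice given saline, and wild-type mice given saline. Pool enough donors to supply five million cells per recipient, take all fractions from the same pool, and record purity and viability. Match age and sex, randomise recipients and mix treatments within cages.

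Run three independent experiments, each with a fresh sort and all five groups. A rough starting size is three or four mice per group per experiment for Tregs, and four or five for EAE. Within each EAE experiment, use the same irradiation session and T cell batch.

At day ten, measure absolute splenic CD4+Foxp3+ numbers as well as frequency. For EAE, score until wild-type recovery is clear, roughly 30 to 40 days, and prespecify late-phase mean score as the primary outcome. Report onset and peak separately to distinguish better recovery from milder initial disease. Treat the mouse as the unit and experiment as a block, correcting for multiple comparisons.

Expect wild-type mice to recover while saline-treated μMT mice stay ill. A fraction that restores both Treg numbers and recovery fits a Treg-mediated effect, although separate cohorts make this a group-level association. Recovery without more Tregs suggests altered Treg function, another site or another mechanism, while more Tregs without recovery means that the increase is insufficient. Choose the winning preparation on recovery, with the Treg counts as supporting evidence.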